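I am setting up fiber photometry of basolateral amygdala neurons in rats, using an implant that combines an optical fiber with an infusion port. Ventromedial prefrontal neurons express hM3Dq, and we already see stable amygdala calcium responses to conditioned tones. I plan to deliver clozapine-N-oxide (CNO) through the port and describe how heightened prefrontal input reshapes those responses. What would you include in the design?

Add a direct measurement of the synapse before labeling any session as heightened input. Bulk calcium mixes excitation with local inhibition, so it cannot tell you whether prefrontal release rose. On these terminals, hM3Dq may actually leave only about two-thirds of normal evoked transmission. Check that yourself, because the figure is weakly supported, reports conflict, and it may not carry over to intact animals.

In separate rats, allow six weeks for channelrhodopsin plus hM3Dq, or channelrhodopsin alone, to express. Make amygdala slices excluding the source neurons. Under picrotoxin at −70 mV, set light-evoked currents to approximately 100 pA, with two pulses spaced 50 ms apart every half minute. After a settled five-minute baseline, perfuse 10 μM CNO and average its final five minutes. Run a two-sided test on 100 × (CNO − baseline)/baseline. A negative value with an increased second-to-first ratio suggests suppressed release, while opsin-only controls should remain unchanged.

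Keep your activation design only if currents increase. During photometry, give receptor-positive and receptor-negative rats both CNO and vehicle, and record their movement.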